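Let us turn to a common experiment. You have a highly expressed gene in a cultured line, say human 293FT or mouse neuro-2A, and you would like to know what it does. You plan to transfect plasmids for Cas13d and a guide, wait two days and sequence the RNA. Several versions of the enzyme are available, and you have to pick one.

Rush this, and you may credit your gene with changes the enzyme caused. In these lines, DjCas13d acting on an abundant transcript typically shifts hundreds of other genes, even when the ribosomal RNA looks beautiful. hfCas13d shifts far fewer and knocks down nearly the same amount. Now, results do depend on whose lab you ask, so try both in your cells with an untargeted fluorescent reporter, comparing each with its own control guide. But don't let a tidy gel or slightly deeper knockdown choose for you. Start with hfCas13d.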